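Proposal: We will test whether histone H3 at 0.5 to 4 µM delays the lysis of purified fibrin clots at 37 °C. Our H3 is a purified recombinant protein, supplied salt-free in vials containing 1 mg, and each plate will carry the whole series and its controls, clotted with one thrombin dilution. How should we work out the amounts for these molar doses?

Review: Drifting thrombin activity is the customary objection, but each series shares one dilution with its controls.

A molar dose assigns everything in a vial to one molecule. That exaggerates the dose whenever other material makes up much of the total. Pelleted viral shell protein can likewise exaggerate the formation of non-infectious particles, probably because protein on membrane scraps sediments too. Among histones, the trouble arises with arginine-rich calf thymus type VIII-S, traditionally called H3 but mostly H4 and H2 variants. It can only be treated as mixed core histones.

That error requires other histones to have come through the purification. Yours is recombinant H3, so the stated mass belongs to the protein you name, and the ordinary conversion holds. Divide mg/L by 15.3 to obtain µM. Dissolve one vial in 1 mL for a 65 µM stock, and dilute to between 7.7 and 61 mg/L.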